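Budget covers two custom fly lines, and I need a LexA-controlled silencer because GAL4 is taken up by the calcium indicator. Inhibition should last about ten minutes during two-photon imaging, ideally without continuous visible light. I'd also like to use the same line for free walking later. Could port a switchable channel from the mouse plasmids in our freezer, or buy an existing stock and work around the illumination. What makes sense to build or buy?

I'd buy a LexAop-GtACR1 stock now and hold the custom budget until you've tried it. It needs light throughout, but it is well established in flies, suits free walking, and will tell you whether silencing your cells does anything. Check FlyBase and Bloomington for current availability.

1. Try working around the illumination first. Feed 0.5 mM all-trans-retinal for three days, then start with about 10 to 50 µW/mm² of green light. Deliver it during scanner flyback, raising peak power to compensate and protecting the detectors with filters or gating. Light near 560 nm is easier to separate from GCaMP emission, though you'll need more. Verify suppression and recovery over the full ten minutes, because chloride shifts can weaken inhibition.
2. Build a switchable channel if that light disturbs your experiment. Check what is in the freezer: SwiChR++ closes over a couple of minutes and needs frequent refresher pulses, whereas Aion stays open much longer and has been used in fly larvae. I'd obtain Aion, codon-optimize it, add a red tag, and plan on a blue pulse every few minutes, with orange light to close it. Don't count on a mammalian Kv2.1 soma-targeting motif to help in flies.
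3. Spend both custom lines on that one channel at two expression levels, such as 13xLexAop2 and a version with about half as many operators or fewer, at the same landing site. If your Aion carries the Kir2.1 trafficking and ER-export signals, start with the weaker line, aiming for roughly 5xUAS strength. They improve surface delivery, so modest expression can suffice, while strong expression can impair behavior before activation. The right level for your LexA driver is uncertain, so keep the weakest line that silences well and, when retinal-fed but unlit, walks like both parental controls. Allow about three months, and use a different site from your drivers to avoid transvection.

With either opsin, compare activity at low and normal laser power, since 920 nm scanning can activate the channel. This matters most for switchable versions, which accumulate activation.

If visible light is entirely unacceptable, buy LexAop-shibire and warm to about 31°C. It suits ten-minute blocks, but it stops synaptic output rather than firing, and heat changes both calcium signals and walking, so include heated controls.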